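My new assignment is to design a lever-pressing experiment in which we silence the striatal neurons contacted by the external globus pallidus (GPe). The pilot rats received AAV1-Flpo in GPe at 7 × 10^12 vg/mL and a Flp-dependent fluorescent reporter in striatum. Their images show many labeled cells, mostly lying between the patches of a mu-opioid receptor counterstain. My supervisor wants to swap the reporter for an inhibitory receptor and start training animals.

The cells lie between the patches, which puts them in matrix rather than striosomes. That matters because GPe terminals prefer matrix about fivefold, while neurons projecting to GPe have no such preference.

AAV1 can label those projecting neurons retrogradely, and silencing them would answer a different question. Their sheer number might tempt me to abandon the design, yet at this titer it appears to capture predominantly GPe recipients. Not every lab finds such selectivity, so I want our pattern measured before anyone trains a rat.

Above all, I need two references. One group gets 5% FluoroGold at our GPe coordinates, with at least four days before perfusion, to show what backward transport looks like. Another gets an anterograde label in GPe to show the terminals. I'll make sure those boutons carry VGAT and lack VGluT1 and VGluT2, because stray motor cortical or thalamic labeling would also favor matrix.

Then I'll verify the pilot's timing, with the reporter injected a week after Flpo and left for over two weeks. Inside its spread, I'll trace each striosome, draw a neighboring matrix region of the same area, and count somata. Each animal contributes one value of matrix/(matrix + striosome), and the reference tissue gets the same treatment.

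If the virus resembles FluoroGold, our targeting needs rethinking. If it moves strongly toward the terminals, we can proceed, with (1 − viral fraction)/(1 − tracer fraction) as a rough upper limit on the retrograde share. That limit depends on both agents sampling projecting cells alike and on equal reporter performance across compartments. A capsid that avoids striosomes could fool me, so I'll test it with a constitutive reporter.

The protocol will say "putative GPe recipients." To confirm input to individual cells, I'll request optogenetic recordings with a cesium chloride internal, since potassium chloride can miss over half of these probably distal responses.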